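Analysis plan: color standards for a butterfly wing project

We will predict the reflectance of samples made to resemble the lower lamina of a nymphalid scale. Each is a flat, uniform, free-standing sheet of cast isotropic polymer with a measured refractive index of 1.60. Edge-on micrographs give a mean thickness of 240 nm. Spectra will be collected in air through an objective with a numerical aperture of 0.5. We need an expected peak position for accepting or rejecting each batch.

The standard approach is to put sectioned thickness into the ideal thin-film equation, and its weakness is that it can misplace the features of real butterfly laminae. Their peaks and troughs tend to lie 40–80 nm redward of calculations using an index of 1.56, as if they were 20–25 nm thicker. Tilt and metal coating do not account for this. Findings differ among laboratories, so anyone measuring real scales should check with paired sections and spectra.

Our samples, however, are flat, homogeneous polymer sheets of known index. They meet the model's assumptions, so we will use it unadjusted.

1. We will calculate maxima from λ = 2nd·cosθ/(m + ½), with index n, thickness d, internal angle θ and integer order m. For m = 1, normal incidence gives 512 nm.
2. We will average over the thickness distribution and illumination cone, bringing the expected peak to about 500 nm.
3. We will accept batches that match within measurement uncertainty and remeasure the thickness of any that do not.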